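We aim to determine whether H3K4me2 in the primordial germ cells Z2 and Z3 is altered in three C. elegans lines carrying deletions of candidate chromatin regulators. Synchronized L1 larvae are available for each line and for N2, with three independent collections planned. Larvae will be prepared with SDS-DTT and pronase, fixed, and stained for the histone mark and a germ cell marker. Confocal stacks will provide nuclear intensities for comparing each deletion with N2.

The essential requirement is that all tubes reach the same visible degree of digestion, however much their times differ. Strains with no reported cuticle defect may need 7 minutes or 15–30, and an occasional strain resists even 30. Applying N2's time throughout could exclude antibody from a slow line, imitating loss of H3K4me2, or destroy a fast one. Genotype is no guide, so each line will be piloted.

1. We will wash larvae in water and match packed pellets at about 5 µL, never exceeding 40 µL, since larger pellets seem to digest faster.
2. Each pellet will receive 200 µL freshly thawed SDS-DTT (20 mM HEPES pH 8.0, 0.25% SDS, 200 mM DTT, 3% sucrose) for exactly 2 minutes. We will add 800 µL egg buffer, spin for 1 minute at 16,000 × g, and wash five times in egg buffer.
3. Digestion will use 100 µL of 15 mg/mL pronase E in egg buffer at room temperature, with a few passes through a 25-gauge needle each minute.
4. **Every few minutes, we will inspect 1–2 µL from each tube and stop that tube when fragments and single cells begin to increase.** The cells resemble dust at 100× under a dissecting microscope. Dissociation must remain partial so that germ cells keep their neighbors.
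5. To stop digestion, we will add 900 µL L-15 containing fetal bovine serum and record the time. We will spin for 3 minutes at 1,300 × g, wash twice in that medium, and fix.
6. After confirming somatic staining, we will divide each germ nucleus's mean fluorescence by that of its nearest somatic nucleus in the same slice, then average per worm. This assumes the deletions leave somatic H3K4me2 unchanged.

Absent staining in a line still intact at 30 minutes will be reported as technical failure, and we will try an independently constructed backup where available. The timings reflect one laboratory's experience, and their effect on staining was not systematically tested, so we will check whether ratios track digestion time across each line's replicates.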